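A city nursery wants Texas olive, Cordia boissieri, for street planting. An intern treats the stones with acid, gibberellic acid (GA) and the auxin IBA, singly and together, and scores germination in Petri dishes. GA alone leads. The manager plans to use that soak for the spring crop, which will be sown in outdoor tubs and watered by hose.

**Why might the plan disappoint?** Dish rankings can reverse in draining soil. GA alone may barely help, possibly because watering removes it before it penetrates the unscarified stone.

**Can acid and IBA be abandoned?** They cannot be ruled out yet. Steps that seem useless or damaging on paper can belong to the best outdoor combination.

**What should settle the choice?** Sow roughly 70 stones per treatment in normally watered tubs, comparing no treatment, each component, acid with GA, and acid followed by GA and IBA. Compare the proportions yielding live seedlings after two months or longer.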